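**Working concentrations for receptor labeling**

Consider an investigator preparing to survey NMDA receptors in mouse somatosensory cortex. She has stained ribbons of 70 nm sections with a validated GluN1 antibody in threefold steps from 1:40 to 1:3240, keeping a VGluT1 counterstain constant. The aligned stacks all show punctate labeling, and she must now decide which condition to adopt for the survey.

Adopt a dilution that retains the density of detected synapses, and reserve the synaptic fraction mainly for ranking antibodies against the same protein.

Both quantities come from one analysis. Each pixel becomes a probability, Φ((intensity − mean)/SD), where Φ is the standard normal cumulative distribution and the statistics belong to that channel's image. Probabilities are multiplied over 0.2 × 0.2 µm, and signal must persist through two adjoining sections. Receptor and terminal probabilities are then combined within 0.6 µm and thresholded at one visually checked value, initially 0.9. Density is detections per volume, and fraction is detections per GluN1 punctum.

Intuition suggests that the fraction should peak and then collapse as background overtakes a weakening stain. Under this processing it tends to stay level over about two orders of magnitude, since nonsynaptic puncta disappear too. Density meanwhile drops some two- to eightfold. Only a substantial improvement in fraction justifies giving up density.

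This behavior is thinly documented and may fail with poor antibodies, fixed intensity thresholds or greater dilution. Repeat the staining before believing a modest optimum.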